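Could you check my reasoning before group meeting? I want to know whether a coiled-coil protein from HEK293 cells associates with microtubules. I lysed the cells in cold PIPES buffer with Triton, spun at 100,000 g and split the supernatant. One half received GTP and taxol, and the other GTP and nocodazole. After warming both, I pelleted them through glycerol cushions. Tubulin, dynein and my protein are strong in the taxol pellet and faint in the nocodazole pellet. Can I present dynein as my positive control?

Yes, you can, and the ordinary reading of your blot is sound.

Dynein misleads when living cells receive nocodazole and are then extracted on the dish. Nuclei stay in that residue, and dynein recruited to their envelopes can make its band rise while tubulin falls. Your first spin removed the nuclei before either drug was added, so there was no nuclear envelope to collect it.

I would finish the experiment this way.

1. Load the same proportion of input, supernatant and pellet for each condition, and keep exposures in the linear range.
2. Calculate pellet/(pellet + supernatant) for tubulin, dynein and your protein.
3. Subtract each nocodazole value from its taxol value to estimate the share that sediments because microtubules are present.
4. Repeat with independently prepared lysates.

If the pattern holds, report that your protein co-sediments with microtubules, with dynein as the positive control. The faint nocodazole pellet already argues against simple aggregation. Another cytosolic protein could bridge the interaction, so a claim of direct binding would need purified components.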